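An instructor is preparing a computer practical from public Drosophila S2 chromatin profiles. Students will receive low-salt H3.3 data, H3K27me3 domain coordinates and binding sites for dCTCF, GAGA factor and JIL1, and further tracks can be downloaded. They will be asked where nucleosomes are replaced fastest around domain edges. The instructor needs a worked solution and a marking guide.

The customary solution would average H3.3 over all edges and call the peak fast turnover, but that would award marks for a conclusion that labeling contradicts at several kinds of boundary.

**Question 1. Why can't the answer key rely on H3.3 alone?**

Its abundance depends on both deposition and removal. Although it appears to track metabolic labeling of new histones well across the genome, the two diverge at some S2 boundaries. At those bound by dCTCF and at several other classes, average low-salt H3.3 peaks just on the active side, where labeling falls below that of neighboring chromatin.

**Question 2. Which steps should the worked solution contain?**

First, download metabolic labeling data, such as CATCH-IT, and nucleosome density, both from S2 cells. Second, group the boundaries by the proteins bound within 1 kb, since a pooled average can bury opposite behaviors. Third, align each group on the boundary, with the active sides facing the same way. Fourth, plot average H3.3, labeling and density across the sites and their flanks. Finally, compare the directions of the signals. If H3.3 rises and labeling does not, students must not infer turnover from H3.3 in that group.

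**Question 3. What should earn full marks?**

Students should find an H3.3 peak and a labeling dip at dCTCF-bound boundaries. At GAGA factor sites, they should find both signals rising, which makes H3.3 a reasonable guide to the direction of labeling there. They should see no mismatch in the classes marked mainly by JIL1.

The dip coincides with nucleosome depletion, so it doesn't establish that each nucleosome is replaced more slowly. The mismatch is also a feature of averages and isn't established for individual sites, so the exercise should ask about groups. Give full credit to answers that describe boundary H3.3 peaks as enrichment and discuss turnover using labeling alongside nucleosome density.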